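A treatment can remove more than it was meant to, and the loss then passes for biology. I met this twice in today's reading.

Microbiologists infer that a protein sits on a bacterium's surface if added protease destroys it. But awkward engineered proteins can make the envelope leaky, so internal copies vanish too. The anchored control protein can survive, possibly because it is harder to reach.

Immunologists map where antibodies bind by purifying antibody fragments attached to a vaccine protein and imaging them. Some sites get missed, possibly because weak binders let go during purification. The mechanisms differ, but in both cases the sturdy survivors say little about what was vulnerable.

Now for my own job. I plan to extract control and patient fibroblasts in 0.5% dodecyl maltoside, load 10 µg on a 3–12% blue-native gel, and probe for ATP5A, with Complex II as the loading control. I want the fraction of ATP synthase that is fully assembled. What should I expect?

I too need something fragile to outlast a treatment. The enzyme's F1 head must stay on its membrane sector, Fo, as the fragments must stay on their target, and Complex II is my reassuring survivor. The reading can't identify the culprit, but it is known: Coomassie G-250, added to supply charge, can detach F1. So I may see free F1 even in controls, and underestimate assembly by different amounts in each line.

I'll make high-resolution clear-native PAGE the primary method, with no Coomassie in samples or buffers, and 0.05% deoxycholate plus 0.02% dodecyl maltoside at the cathode. Controls should then show holoenzyme near 610 kDa and little F1 near 390 kDa. I'll also run one extract both ways, and treat F1 found only with dye as a likely artefact.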